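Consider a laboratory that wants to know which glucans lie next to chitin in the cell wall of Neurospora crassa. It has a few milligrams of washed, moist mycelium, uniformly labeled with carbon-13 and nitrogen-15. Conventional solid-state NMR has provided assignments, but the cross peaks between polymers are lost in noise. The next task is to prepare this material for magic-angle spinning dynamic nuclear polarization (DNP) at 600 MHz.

The decisive step is to grind the mycelium in the radical solution. Stirring intact hyphae can give no enhancement however long it continues, probably because the radical cannot get close to the dense, partly hydrophobic wall polymers. Grinding can raise the signal roughly thirtyfold. Since averaging time varies with the inverse square of sensitivity, omitting it can make an experiment about 900 times longer.

Prepare fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). Combine 50 µL with about 5 mg of mycelium in a small mortar and grind thoroughly for 10–15 minutes. Pack about 3 mg, well hydrated, into a 3.2 mm sapphire rotor and cool it to about 100 K.

Record otherwise identical carbon cross-polarization spectra with and without microwaves. Calculate ε = I(on)/I(off) at the anomeric peaks, 99–105 ppm, since glycerol can be enhanced even when the wall is not. A value near 30 with a buildup time of 3–5 seconds indicates good distribution. If only the solvent responds, regrind. These figures rest on a single species, so test each preparation before scheduling long acquisitions.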